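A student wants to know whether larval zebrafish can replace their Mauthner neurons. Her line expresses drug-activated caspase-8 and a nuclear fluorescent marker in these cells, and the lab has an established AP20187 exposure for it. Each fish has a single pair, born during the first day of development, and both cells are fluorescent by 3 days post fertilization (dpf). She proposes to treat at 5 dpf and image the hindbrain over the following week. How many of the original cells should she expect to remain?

Begin with the ways a cell can survive. Suppose N cells express the transgene during exposure, and the drug kills a fraction k. Another U immature cells switch it on only after washout. Once debris has cleared, and before any further division, the number remaining is

S = N(1 − k) + U.

More drug can raise k, but it cannot reduce U. That term matters in a tissue still growing rapidly, and it probably explains why zebrafish acinar cells persist after treatment at 5–7 dpf. For such a tissue, one waits for developmental proliferation to fall, however bright the reporter already is.

Here, both Mauthner neurons were born on the first day, and both express the transgene well before treatment. Development is adding no more. Thus N = 2 and U = 0, which gives

S = 2(1 − k).

With an effective exposure, S approaches zero, and waiting would remove no source of survivors. She should treat at 5 dpf as proposed, confirm in each fish that both nuclei have disappeared, and follow those fish alongside vehicle-treated siblings.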